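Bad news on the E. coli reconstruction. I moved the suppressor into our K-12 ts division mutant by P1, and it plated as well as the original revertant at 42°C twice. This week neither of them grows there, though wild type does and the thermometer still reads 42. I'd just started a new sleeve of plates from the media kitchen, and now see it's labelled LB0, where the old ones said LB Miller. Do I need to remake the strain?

No, keep the strain. The plates are almost certainly the problem. LB0 normally means LB without added NaCl, whereas Miller has 10 g/L, and many ts division mutants, ftsZ84 being the classic case, are much tighter without salt. The revertant and transductant failing together while wild type grows is just what that would produce.

Confirm the recipe with the kitchen, then settle it overnight:

- Grow wild type, the ts parent, the revertant and the transductant from frozen stocks in LB Miller at 30°C.
- Match their ODs and spot 5 µL of tenfold dilutions, down to a millionfold, on Miller and LB0. If you are pouring plates, include LB0 with 10 g/L NaCl added back, which separates salt from other batch differences.
- Incubate one set at 30°C and another at 42°C, using prewarmed plates side by side on one shelf.

I expect both suppressed strains to grow at 42°C on the salted plates while the parent fails. In that case, go back to Miller and carry on. Keep the parent in every assay, since salt alone can partly rescue these mutants.

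If they also fail on Miller, check the temperature at the plates with a second thermometer and try 40 and 41°C, because wild type would tolerate a small overshoot that defeats a suppressor. If the frozen stocks work but your bench cultures don't, replace the bench cultures. Poor growth on LB0 even at 30°C would suggest that the mutants need salt at either temperature. I would only repeat the transduction if the revertant recovered and the transductant didn't, and then only after sequencing both loci.

Save the rest of that sleeve. A series at 0, 2.5, 5 and 10 g/L NaCl, with a look for filaments under the microscope, will give you a useful measure of how complete the suppression is.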